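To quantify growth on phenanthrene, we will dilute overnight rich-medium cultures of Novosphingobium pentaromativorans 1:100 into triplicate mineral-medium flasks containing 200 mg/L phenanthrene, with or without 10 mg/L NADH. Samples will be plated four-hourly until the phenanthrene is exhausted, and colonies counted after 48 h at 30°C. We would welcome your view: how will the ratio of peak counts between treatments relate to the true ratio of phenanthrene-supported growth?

The ratio of peak counts should approximate the true ratio of phenanthrene-supported growth, measured as viable cell yield, within ordinary plating error.

NADH is an organic molecule supplied to only one treatment, so it is worth asking whether it could feed enough extra cells to inflate that ratio. It is about 38% carbon by mass, so 10 mg/L supplies roughly 4 mg/L of carbon. Phenanthrene is about 94% carbon, so 200 mg/L supplies roughly 190 mg/L. Even if the bacteria consumed all the NADH and converted it with similar efficiency, it would add only about 2% to the yield. A true ratio of 1.50 would then appear as about 1.52, whereas replicate plate counts commonly vary by roughly 10–20%. NADH could be a substantial share of the carbon consumed only if little phenanthrene were used, and you are following the cultures until it is exhausted. Its value as food is too small to matter.

Both treatments also receive the same inoculum and are sampled and plated in the same way. Take the peak for each flask, compare the log-transformed counts across the triplicates, and report the ratio with its confidence interval. Because both treatments consume the same amount of phenanthrene, a ratio near one is quite possible even if NADH speeds growth, which would appear as an earlier peak. A clearly higher peak would indicate more viable cells obtained from the same phenanthrene supply.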